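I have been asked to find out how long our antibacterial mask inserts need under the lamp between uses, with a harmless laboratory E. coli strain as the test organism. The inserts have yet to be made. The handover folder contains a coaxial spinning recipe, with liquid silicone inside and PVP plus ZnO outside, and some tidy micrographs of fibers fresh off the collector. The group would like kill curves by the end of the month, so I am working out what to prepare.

I should make the inserts from particle-free fibers and add ZnO only after curing and washing. With oxide next to liquid silicone, the inherited recipe risks leaving a closed sheet when the PVP dissolves. Those micrographs only tell me that the shell held. Worse, a closed sheet can still kill bacteria, so I could produce convincing curves for an insert nobody can breathe through.

I will collect on mesh at 100 °C, hold that temperature for 24 hours, and give three ethanol rinses. An 80 mg mat can then receive 9.6 mg of ZnO, or 12% of its mass, which means 32 mL of a 0.3 mg/mL suspension in isopropanol. Grafting takes two hours at 365 nm and 5 mW/cm², followed by rinsing and drying.

Nothing gets plated until the finished inserts show separate fibers and pass about 80–180 L/(m²·s) at 100 Pa. Airflow varies between mats, so I need several blanks. Illuminating those too will reveal how much killing comes from the lamp alone. Filtration needs its own test.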